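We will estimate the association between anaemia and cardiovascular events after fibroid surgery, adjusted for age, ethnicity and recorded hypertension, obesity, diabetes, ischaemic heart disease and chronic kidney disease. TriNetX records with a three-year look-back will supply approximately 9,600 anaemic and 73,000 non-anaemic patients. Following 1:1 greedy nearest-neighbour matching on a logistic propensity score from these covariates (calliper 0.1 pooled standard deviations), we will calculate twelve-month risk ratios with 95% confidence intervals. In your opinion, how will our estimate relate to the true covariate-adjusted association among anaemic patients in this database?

The design compares anaemic patients with similar non-anaemic patients, so it targets the association among those with anaemia, as intended. Two people with the same propensity score can have different risk factors, which raises the question of whether the matched cohorts could differ in, say, kidney disease. However, the risk ratio depends on balance across the cohorts, and pairs need not be identical. Important imbalance would require a badly misspecified score, poor overlap or a small sample. Here there are only seven covariates, mostly categorical, a tight calliper and between seven and eight candidates per anaemic patient. Nearly all anaemic patients should find a match. With about 9,600 pairs, chance differences in the prevalence of each condition should be roughly a percentage point or less, too little to shift the risk ratio materially. The usual table of standardised differences will document this.

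Your twelve-month risk ratio should therefore be close to the true covariate-adjusted association among anaemic patients in this database, differing mainly by the sampling error reflected in its confidence interval.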